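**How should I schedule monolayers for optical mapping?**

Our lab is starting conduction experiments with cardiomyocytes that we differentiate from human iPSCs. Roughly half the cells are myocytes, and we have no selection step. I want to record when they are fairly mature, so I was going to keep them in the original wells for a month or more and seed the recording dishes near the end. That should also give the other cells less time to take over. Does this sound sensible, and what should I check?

**Best answer**

Your plan puts the transfer at a risky age. Beyond about day 20, cardiomyocytes from unpurified cultures often reassemble as weakly connected clusters. You then see slow propagation, dropped beats and wave breaks, even with an adequate myocyte fraction. You cannot count on extra recovery time to repair this, so move the cells young and mature them afterwards.

1. Pick a day from 12 to 18, after coordinated beating has begun. Day 15 allows for delays. Use that day for every group.
2. Leave some wells undissociated as controls of the same age.
3. Lift the rest gently with TrypLE for about 5 minutes at 37°C. Plate onto Matrigel in RPMI/B27 containing 10 µM Y-27632.
4. Keep them in those dishes until recording. Allow at least 10 days, since conduction needs about a week to return. A day 45 recording would mean 30 days in the final dish.
5. Map at both 60 and 100 bpm, as some faults only show at speed. Accept sheets with 1:1 capture and intact wavefronts.
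6. In the 100 bpm recording, take calcium traces from two equally sized regions at least 10 mm apart along the wave's path. Line up their first peaks and correlate them. Treat 0.8 or above as a provisional pass, and calibrate against your controls because noise lowers the score too.
7. Compare velocity and maximum capture rate with the controls.
8. Plot amplitude pixel by pixel. You want connected, branching paths without isolated islands. Good sarcomere or connexin 43 staining cannot replace these functional checks.

The age boundary is approximate, unexplained and based on one laboratory's Wnt-modulation cultures. Locate it for your line by replating on days 14, 18 and 24 and mapping at a single age. It may not apply if you switch to purified cells, which often form good sheets when plated later.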